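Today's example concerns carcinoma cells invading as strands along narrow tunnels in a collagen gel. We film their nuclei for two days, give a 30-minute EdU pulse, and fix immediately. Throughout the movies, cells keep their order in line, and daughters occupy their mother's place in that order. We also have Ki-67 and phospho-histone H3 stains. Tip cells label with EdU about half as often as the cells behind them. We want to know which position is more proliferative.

Before reading an EdU map as a division map, ask whether cells change places between copying their DNA and dividing. In some 3D strands, they replicate among the followers and overtake their neighbors during G2. Leaders can then divide most often while labeling least. Reports of this vary between laboratories, so you should check the movement in your own system.

Here we have already watched it. The cells kept their order for two days. A cell dividing at the tip cannot have overtaken anyone to get there, so we can go ahead with the ordinary analysis.

First, identify the tip of each strand and number the nuclei backward from it. Work through the image stack so that overlapping nuclei are counted separately.

Second, set the EdU threshold using a gel that received no EdU, and apply that threshold at every position.

Third, divide the number of labeled nuclei at each rank by the total number at that rank. Use fractions, because followers outnumber leaders and would dominate a simple count.

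Fourth, calculate the difference between leaders and followers within each independent experiment, and report its mean and uncertainty across experiments. Cells sharing a gel are not independent replicates.

Fifth, consult the stains we already have. Ki-67 helps us see whether fewer tip cells are cycling, and phospho-histone H3 gives the mitotic fraction. As with any labeling index, turning EdU into a relative rate assumes that S phase lasts about equally long in the groups and that labeled cells go on to divide.

With those usual assumptions, the straightforward reading stands. Followers are more proliferative, by roughly twofold per cell. We have no reason to sort G2 cells by age or fit a drift model, because these cells divide in the same place in line where they made their DNA.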